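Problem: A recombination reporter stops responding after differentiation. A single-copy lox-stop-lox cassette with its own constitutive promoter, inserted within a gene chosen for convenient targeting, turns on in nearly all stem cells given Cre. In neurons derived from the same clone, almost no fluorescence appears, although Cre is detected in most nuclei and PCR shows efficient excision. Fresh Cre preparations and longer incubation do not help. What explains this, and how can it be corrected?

The reporter has most likely been silenced at its insertion site during differentiation. A gene that is open in stem cells can become repressed chromatin in neurons, shutting down even a constitutive promoter placed within it. Excision removes the stop sequence but cannot restart transcription, so more Cre does not help.

The correction is to move the cassette to a locus that stays active in neurons, such as Rosa26 in mouse or AAVS1 in human cells, and drive it with CAG. Validate several clones after differentiation, since even these sites can be silenced.

To confirm the cause, excise the stop in stem cells, sort the fluorescent cells and differentiate them. Fading fluorescence and falling reporter mRNA show that expression fails independently of Cre. Then transfect neurons with the already excised construct as a plasmid:

- If it fluoresces, the integrated copy is being repressed, and relocation is the fix. Loss of host gene expression in neurons supports this.
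- If it stays dark while a control plasmid works, the promoter itself is weak in neurons, as CMV often is. Replace it with CAG or human synapsin.

If retargeting is impractical, flanking insulators or a chromatin-opening element on a randomly integrated copy may sustain expression. For a quick experiment, a Cre-dependent AAV reporter bypasses the locus altogether.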